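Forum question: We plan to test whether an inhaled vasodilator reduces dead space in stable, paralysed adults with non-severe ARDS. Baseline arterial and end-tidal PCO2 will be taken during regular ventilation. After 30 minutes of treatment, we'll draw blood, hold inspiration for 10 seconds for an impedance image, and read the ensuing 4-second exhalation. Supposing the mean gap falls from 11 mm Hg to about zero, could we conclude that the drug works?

Best answer: Look at how long each measurement is allowed to develop. Your second gets far longer than your first. Wherever two quantities are kept apart partly by lack of time, waiting brings them together, and whatever else you changed gets the credit.

In your design the wait is the imaging hold, and the credit goes to the vasodilator. Those seconds probably allow alveolar gas to mix and approach venous PCO2, with slow, CO2-rich units then emptying during the long breath out. The comparison will exaggerate any benefit, and an inert aerosol could give the very result you describe. You couldn't conclude that the drug works, or that it doesn't.

It is tempting to reply that dead space would still dilute the breath after a pause, but the baseline gap doesn't behave as fixed dilution. A 10-second hold followed by a 4-second expiration closes essentially all of it on average, even in non-severe ARDS. The evidence base is small, but expect that first exhalation to sit 1–2 mm Hg above arterial PCO2, with a standard deviation around 3, from the manoeuvre alone. Take both gap measurements during regular breathing at identical settings, each paired with its own blood sample, and do the imaging hold afterwards.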